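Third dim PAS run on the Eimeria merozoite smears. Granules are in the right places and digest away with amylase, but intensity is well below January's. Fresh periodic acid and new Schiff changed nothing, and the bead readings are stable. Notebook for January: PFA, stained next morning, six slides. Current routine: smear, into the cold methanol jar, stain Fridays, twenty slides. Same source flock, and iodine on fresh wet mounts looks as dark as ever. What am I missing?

The likeliest culprit is the switch from PFA to methanol. Fixing and storing in cold methanol dims amylopectin PAS fluorescence in Toxoplasma, for unclear reasons, and Eimeria may behave similarly. Your iodine result says the starting material is fine.

1. Split one harvest between January's PFA protocol, brief fresh methanol, and your usual jar until Friday, then stain together. If only PFA is bright, it's the fixative. If fresh methanol also works, blame the long hold or water in the jar.
2. If all are dim in a full rack, try six slides with fresh baths to check for carryover or poor reagent access.

Meanwhile, return to PFA (4% in PBS for 30 minutes) and hold slides in PBS at 4 °C until Friday. The granules are water-insoluble, so they should keep, but check once against next-morning staining. Don't compare the methanol slides quantitatively with January's.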